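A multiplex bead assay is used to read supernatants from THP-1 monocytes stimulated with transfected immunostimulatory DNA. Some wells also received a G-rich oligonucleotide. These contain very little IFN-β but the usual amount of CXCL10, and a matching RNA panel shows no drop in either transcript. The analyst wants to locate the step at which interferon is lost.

Secreted protein reflects mRNA abundance multiplied by translation per message and the fraction released intact. Each transcript has its own translation rate, so CXCL10 cannot vouch for the rest. It can escape a global shutdown that silences interferon in these cells.

Measure that middle factor directly. Run polysome gradients against a control oligonucleotide, looking for overall polysome loss. Then quantify both transcripts in each fraction, normalizing to equal spike-in RNA. Lost polysomes, with IFNB1 moving lighter and CXCL10 heavier, indicate shutdown with selective escape. Check viability too.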